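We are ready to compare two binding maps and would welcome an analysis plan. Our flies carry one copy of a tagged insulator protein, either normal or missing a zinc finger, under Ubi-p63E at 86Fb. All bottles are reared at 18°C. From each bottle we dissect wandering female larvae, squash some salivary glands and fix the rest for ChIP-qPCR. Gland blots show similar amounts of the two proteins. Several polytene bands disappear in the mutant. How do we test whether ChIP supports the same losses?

You can compare the two maps directly. With this promoter I first check how the animals for each assay were raised, because Ubi-p63E can produce more protein at 18°C than at 25°C, against the trend familiar from GAL4/UAS. That has been seen for jointly expressed MSL1 and MSL2 at your landing site, though it may not hold for other proteins. It matters when cool-grown spreads are paired with chromatin from warmer cultures. Your squashes and chromatin come from the same bottles, so that difference in dose cannot arise.

Use a standard analysis.

1. Score the spreads blind to genotype, with fixed imaging settings. List the bands that are lost and several that are retained, using multiple larvae per bottle.
2. Choose amplicons at known or predicted binding sites within both sets of bands, and add an unbound region. A band covers far more DNA than an amplicon, so test several sites where possible.
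3. Confirm that the primers amplify with close to full efficiency. Process both genotypes together, with untagged glands as a background control.
4. Adjust the input Ct by subtracting log2 of its dilution factor. Then calculate percent input as 100 × 2^(adjusted input Ct − IP Ct).
5. At each site, calculate the log ratio of mutant to normal recovery, with a confidence interval across independent bottles. Average technical wells first, since they are not biological replicates.
6. Set those ratios beside the band scores. Reduced recovery within lost bands, with preserved recovery within retained bands, supports a selective need for the zinc finger.

Your copy numbers match and your blots show comparable abundance, so agreement between the assays can be read as a binding defect under these conditions. Give the rearing temperature in your methods and proceed with the material you have.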